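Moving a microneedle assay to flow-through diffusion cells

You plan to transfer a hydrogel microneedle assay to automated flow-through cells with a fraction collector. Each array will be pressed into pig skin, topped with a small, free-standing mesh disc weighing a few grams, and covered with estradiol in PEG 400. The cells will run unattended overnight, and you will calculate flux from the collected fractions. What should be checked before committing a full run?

Check that the disc keeps the needles embedded, by piloting it beside a rigid open grid clamped over a spacer. In Franz cells under PEG 400, a light, loose basket gives zero-delivery replicates among good ones. The failed arrays are displaced and unswollen, apparently having left the skin before swelling. Your disc might allow the same thing, and the fractions alone would not distinguish a loose array from poor drug permeation.

Insert all arrays in the same way. Give several the disc. Around each of several others, place a 0.5 mm steel spacer ring, lay a perforated steel grid on top, and clamp it under the donor compartment before adding liquid. A grid 28 mm across and 0.5 mm thick, with about 60 mm² open, retains most arrays for 24 hours in a Franz cell, but your cells may need other dimensions.

Open every cell afterwards and see whether the needles are embedded. Do not hold a loose array's zero against estradiol. If the discs retain every array, keep them and inspect each run. If they do not, and the grids do better, fit grids for the full run.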